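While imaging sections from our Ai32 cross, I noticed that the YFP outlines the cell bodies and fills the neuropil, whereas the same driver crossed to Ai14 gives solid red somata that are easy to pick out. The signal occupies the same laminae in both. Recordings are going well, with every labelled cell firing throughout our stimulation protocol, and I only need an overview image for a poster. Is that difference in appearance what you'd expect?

Yes, that is exactly what you'd expect. Ai32 makes ChR2 fused to EYFP, which sits in the membrane and so outlines somata and labels dendrites and axons. Ai14 makes soluble tdTomato, which fills the cell body. With matching laminae and reliable firing, there is nothing to fix.

For the poster, either of these would work:

- A 10x or 20x Ai32 image shows the laminar distribution in the line you record from. For an inset, use a single confocal plane, since a thick projection buries the outlines in neuropil.
- An Ai14 image is better if you want viewers to pick out individual cells at a glance. Just name the reporter in the legend.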